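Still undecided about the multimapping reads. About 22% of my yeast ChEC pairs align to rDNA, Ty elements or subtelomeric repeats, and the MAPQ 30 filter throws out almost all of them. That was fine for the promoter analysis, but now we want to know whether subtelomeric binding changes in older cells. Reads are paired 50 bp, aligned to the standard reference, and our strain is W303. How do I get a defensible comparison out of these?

Realign to a long-read W303 assembly and analyse the subtelomeres at two levels: individual ends where reads are unique, and repeat families where they aren't. W303 subtelomeres differ from the S288C reference, so even confidently mapped reads may currently be misplaced.

For individual ends, keep MAPQ 30 and use only windows mappable with your read and fragment lengths. For families, drop that filter, keep one alignment per pair and sum counts across all X elements and, separately, all Y' elements. Random placement among copies is fine for those totals, but cannot identify which telomere changed. Avoid coordinate-based deduplication, because independent ChEC cuts often coincide.

The main trap is copy number. Old cells accumulate rDNA circles, which can consume reads and make everything else appear depleted, so calculate size factors from unique nuclear regions, excluding rDNA and subtelomeres. Check Y' copy number with shallow genomic sequencing or qPCR at each age. Age-matched free MNase is the other important control, because chromatin accessibility also changes.

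With at least three biological replicates, test the interaction between age and construct in DESeq2, which asks whether your factor changes more than free MNase does. Without that control, report a change in cleavage rather than binding.

If you need particular ends, paired 150 bp reads will help only where inserts are long enough to reach distinguishing variants. Near-identical copies will remain a family-level result.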